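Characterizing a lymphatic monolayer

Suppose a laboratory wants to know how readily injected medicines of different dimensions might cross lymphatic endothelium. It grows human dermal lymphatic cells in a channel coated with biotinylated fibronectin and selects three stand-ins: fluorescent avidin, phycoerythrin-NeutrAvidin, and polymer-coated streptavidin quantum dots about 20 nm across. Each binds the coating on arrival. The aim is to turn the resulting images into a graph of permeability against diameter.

Such a graph describes sieving only when its tracers take the same path. The two proteins cross at junctions, where the larger is hindered more. The dots appear to travel through cell bodies, which offer far more surface. Their resting apparent permeability can be about four times that of avidin, and placing them below the large protein can be wrong more than tenfold.

Begin, therefore, by superimposing each deposit image on cell outlines and nuclei. Lines and corner spots mark junctional passage, while a diffuse deposit that spares nuclei suggests passage through cells. Ending the run with 10 nM platelet-activating factor reveals otherwise faint protein leak sites.

Obtain baseline rates from P = (dI/dt)(V/A)/I₀, where dI/dt is the slope of captured fluorescence, I₀ is luminal fluorescence in the same segment, and V/A is channel volume divided by wall area. Compare sizes only among the junctional tracers.

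Dots held in thin cytoplasm can mimic captured dots, so check whether their signal survives cell removal. Their behavior is known from one formulation on rat microvascular cells and needs verifying in lymphatic cultures.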